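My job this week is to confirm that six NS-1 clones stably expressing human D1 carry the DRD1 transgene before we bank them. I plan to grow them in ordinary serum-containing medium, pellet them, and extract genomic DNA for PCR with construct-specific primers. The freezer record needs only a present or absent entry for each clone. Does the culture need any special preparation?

These cells make dopamine that activates their introduced D1, so they sprout without added agonist. If I were measuring agonist-induced outgrowth, I would put 10 µM reserpine in vehicle and agonist wells to deplete it.

My readout, though, is genomic DNA. The transgene is there whether the receptor is active or silent, and neurites will not change whether it amplifies.

I will harvest straight from ordinary medium and run the usual PCR, with the plasmid as a positive control and parental DNA and water as negative controls.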